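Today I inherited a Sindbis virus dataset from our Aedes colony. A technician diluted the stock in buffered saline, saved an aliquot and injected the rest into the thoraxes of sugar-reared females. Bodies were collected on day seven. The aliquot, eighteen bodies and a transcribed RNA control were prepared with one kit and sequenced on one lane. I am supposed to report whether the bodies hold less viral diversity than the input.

The answer rests on the input, so I should think about where that RNA has been. When the baseline is an artificial bloodmeal, it can carry extra low-frequency G>U calls, probably from oxidation in blood, and the mosquitoes then seem to have lost diversity that never existed. That would call for comparing all twelve substitution types between meals and bodies before trusting it.

This input was stock in saline, delivered by needle to sugar-reared females. It never touched blood, so that concern does not apply, and the saved aliquot is the right baseline.

I will run the ordinary analysis. I will downsample to matched depth, call variants separately in each sample and use the transcribed RNA to estimate background error. At each site covered well in all samples, I will calculate 1 − Σp², with p being each allele's frequency, and average across sites. G>U calls stay in under the same criteria as everything else. My report will give each body's difference from the inoculum, along with the mean difference and its confidence interval across mosquitoes.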